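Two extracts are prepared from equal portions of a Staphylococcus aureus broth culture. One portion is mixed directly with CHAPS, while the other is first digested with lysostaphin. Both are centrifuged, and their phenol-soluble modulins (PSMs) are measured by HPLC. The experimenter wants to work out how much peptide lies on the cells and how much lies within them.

Let S be the surface amount and I the internal amount. The detector sees only peptide that survives preparation, so the wash gives W = aS and the lysate gives L = b(S + I), where a and b are recovered fractions. Their difference is:

L − W = bI + (b − a)S.

Reading this as I assumes complete recovery from both preparations. Yet lysis before CHAPS tends to make L smaller than W. Since I cannot be negative, b must then be smaller than a. Thus L is not the total, and the difference is not the internal pool. Adsorption to released proteins or lipids could lower b, but that remains a hypothesis.

The interpretable measurement is W. Obtain it by vortexing intact cells for 10 minutes in 2% CHAPS or 6 M guanidine hydrochloride, and call it extractable surface PSM.

Little is known about how the loss varies. To examine yours, prepare both extracts with and without a known spike added before centrifugation, and calculate recovery as (spiked result − unspiked result) / amount added.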